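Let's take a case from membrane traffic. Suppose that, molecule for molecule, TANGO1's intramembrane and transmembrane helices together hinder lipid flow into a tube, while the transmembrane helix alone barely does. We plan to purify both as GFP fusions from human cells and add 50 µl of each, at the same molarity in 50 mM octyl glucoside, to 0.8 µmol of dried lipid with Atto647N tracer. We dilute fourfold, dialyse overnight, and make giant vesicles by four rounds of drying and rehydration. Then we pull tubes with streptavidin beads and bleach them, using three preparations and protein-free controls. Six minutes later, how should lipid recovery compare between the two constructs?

If this ended with identical recovery for both constructs and healthy protein-free controls, I would look first at how much protein reached the vesicles you pulled from. Equal molarity in detergent fixes only the input. Fourfold dilution takes octyl glucoside to about 12.5 mM, below its critical micelle concentration, and each construct must then enter the membrane or aggregate. The two-helix protein could be lost preferentially there or during repeated drying. Vesicles with little protein may also swell best and be the ones you choose. Protein-free controls cannot reveal any of this, and three preparations could all repeat it.

How large would the loss need to be? Because the transmembrane helix alone barely hinders flow, a modest excess of it should do little. Erasing the difference requires the two-helix density to fall too low to have a measurable effect, and reversing it would need something like severe crowding by the single helix. Unequal incorporation is quite likely, but near-total loss is less so. Detergent dilution suits small membrane anchors, and these have little elaborate structure to lose on drying. I would expect the size of the effect to be more vulnerable than its direction.

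Residual detergent is a smaller concern. Octyl glucoside dialyses readily, and both samples start with the same amount. Tube length needs more care, since recovery time scales with its square, but you can match that directly.

I would expect lower lipid recovery at six minutes with both helices, and transmembrane-only tubes close to the protein-free ones. The size of the gap cannot be predicted from the input molarity. Record membrane GFP relative to Atto647N on each vesicle before bleaching, exclude those with obvious aggregates, and compare at overlapping protein densities and similar tube dimensions. You need that comparison before interpreting the gap per molecule, or taking a null result to mean that there is no barrier.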